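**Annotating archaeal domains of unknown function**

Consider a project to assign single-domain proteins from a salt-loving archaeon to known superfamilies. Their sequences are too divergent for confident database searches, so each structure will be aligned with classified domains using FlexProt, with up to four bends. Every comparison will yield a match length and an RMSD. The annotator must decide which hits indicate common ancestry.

Use FlexProt to establish which residues correspond, and measure the fit in a separate step. Among distantly related domains, moving fragments independently makes false hits fit far more closely along with true ones. Even under a four-bend limit, the RMSD obtained this way tells them apart less reliably than a rigid measurement of the same matches.

For each hit, retain the N matched residue pairs and set aside the individual fragment rotations and translations. Return to the original coordinates, superpose all matched Cα atoms at once by the Kabsch method, and compute

S = RMSD − mN.

A small S supports homology. Calibrate on domains of known classification, choosing m and a threshold that eliminate as many random decoys as possible while preserving at least 90% of homologous pairs. Then test on other superfamilies with realistic decoys.

The benefit is not established for relatives with large hinge motions, since one superposition cannot fit both sides. If these appear among the misses, first try scoring their domains separately. Base the archaeal annotations on the hits that pass the threshold for S.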